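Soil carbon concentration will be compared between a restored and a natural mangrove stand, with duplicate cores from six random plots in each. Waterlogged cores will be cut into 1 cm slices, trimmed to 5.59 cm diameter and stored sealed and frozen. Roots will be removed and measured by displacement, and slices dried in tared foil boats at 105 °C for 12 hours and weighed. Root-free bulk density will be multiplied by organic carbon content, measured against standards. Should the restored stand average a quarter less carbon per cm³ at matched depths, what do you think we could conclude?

Let's start with what oven drying assumes. It suits ordinary mineral soils, where the water leaves readily, leaves little behind, and the solids survive the heat. Our mangrove mud is wetter, saltier and richer in organic matter, so we should check each assumption.

Each slice is about 24.5 cm³ and holds roughly 15 to 20 g of water. At only 1 cm thick, it should lose nearly all of that in 12 hours in a ventilated oven at 105 °C. To create our gap, leftover water would have to inflate the natural stand's mass by a third relative to the restored stand's, whereas a few percent is plausible. Reweighing a few slices after further drying would confirm that.

Next, seawater leaves salt, roughly 0.5 to 0.7 g per slice, which could noticeably raise the bulk density of a light peat. But we multiply mass per volume by carbon per mass. If we measure carbon on the same dried material, salt raises the first term and lowers the second by the same factor, so it cancels. The same holds for any retained water.

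Finally, heating can drive off a little organic carbon, but probably a few percent at most, and in both stands. We would need a quarter of the carbon to vanish selectively from one stand, which is not credible.

So, provided the difference is clear against the variation among our six plots per stand, we can conclude that the restored stand holds about a quarter less organic carbon per cm³ of root-free soil at the sampled depths. That fits with soil carbon not yet having reached the natural stand's level. With one stand of each kind and no starting measurement, it describes these two sites, and does not tell us the accumulation rate or how much carbon restoration has added.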